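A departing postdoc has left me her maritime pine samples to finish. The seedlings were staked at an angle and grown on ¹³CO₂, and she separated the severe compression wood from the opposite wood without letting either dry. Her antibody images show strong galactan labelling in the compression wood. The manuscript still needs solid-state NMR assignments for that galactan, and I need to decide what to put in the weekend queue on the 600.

It is tempting to assume that undried wood means mobile galactan. In compression wood it is fairly rigid and disordered regardless, so fast-recycle INADEQUATE would spend my weekend on broad, incomplete correlations.

I will queue cross-polarisation proton-driven spin diffusion on both samples, with 12 kHz spinning, a 1 ms ramped contact and 2 s between scans. The important setting is 30 ms mixing, which lets a C4 slice report mainly on its own residue.

After processing the pair identically, I will extract rows at 78.5 ppm for 4-linked galactose and 69.5 ppm for terminal galactose. Other wall signals will contaminate both, so I need compression row − k × opposite row. Matching cellulose at 89 ppm gives me a first k, and I will believe only positions that survive changing it.

I want a full galactose pattern from each row. The backbone should show signals near 105 and 62 ppm, plus a cluster at 72–76 ppm. Her images support the enrichment, but I will claim assignments only, because opposite wood is an imperfect blank.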